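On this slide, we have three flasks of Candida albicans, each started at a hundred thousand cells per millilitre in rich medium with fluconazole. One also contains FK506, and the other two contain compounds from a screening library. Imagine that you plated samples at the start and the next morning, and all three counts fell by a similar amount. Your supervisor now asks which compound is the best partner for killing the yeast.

Counts like these arise from death and division happening together. Death dominates at first, but survivors may later multiply despite the fluconazole, so matching curves can separate widely. That can happen with FK506, although the evidence covers few conditions, so watch your own control. Keep plating washed cells on drug-free agar daily through 72 hours, even from clear flasks. Subtract the final log count from the starting log count, and rank on that difference. Three logs is called fungicidal, and compounds below detection tie. Tomorrow morning is too soon to pick a winner.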